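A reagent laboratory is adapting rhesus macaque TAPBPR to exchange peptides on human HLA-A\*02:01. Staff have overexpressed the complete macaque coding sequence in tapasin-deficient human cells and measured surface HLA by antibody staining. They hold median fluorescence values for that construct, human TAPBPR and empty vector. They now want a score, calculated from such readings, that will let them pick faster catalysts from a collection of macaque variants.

Surface staining counts MHC-I molecules regardless of how TAPBPR helped them get there. With its native transmembrane domain and tail, TAPBPR resides mainly in the ER and Golgi and encounters both nascent and folded molecules. Editing requires engagement of the folded kind. The human TN6 mutant loses that engagement yet still rescues, probably by chaperoning the nascent kind. A score from full-length constructs can therefore reward a poor editor. The procedure follows from this.

1. Make the signal depend on folded MHC-I. Join the luminal domain to the HLA-G transmembrane domain, which permits surface expression. In this format human wild type rescues and TN6 does not. Reserve native constructs for chaperoning, with an empty-vector baseline and possibly a core-disrupted control.
2. Define the scale. Each reading F includes the vector background V, so rescue is F − V. Dividing by the rescue from wild type W in the same format gives R = (F − V)/(W − V).
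3. Test the premise in both formats. TN6 should give a high native R and a chimeric R near zero. This pattern comes from overexpression in one line with HLA-A\*02:01, so check a macaque TN6 equivalent too, and recheck any new allotype. Persistent chimeric TN6 rescue rules out reading R as editing.
4. Measure total and surface TAPBPR, since R also reflects abundance and location. A catalytically active ortholog can fail to rescue, perhaps by trapping MHC-I inside the cell.
5. Mutagenize the chimera's interface, particularly near the MHC-I α2 helix, and collect cells with high surface HLA. Prefer mutation-tolerant sites and substitutions enriched more strongly than in a native-format sort.
6. Obtain actual rates with purified ectodomains. Monitor fluorescent peptide loading by polarization, using a moderately stable placeholder with little spontaneous exchange. Fit one exponential per TAPBPR concentration and plot apparent rate against concentration. A steeper slope than wild type identifies a better catalyst.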